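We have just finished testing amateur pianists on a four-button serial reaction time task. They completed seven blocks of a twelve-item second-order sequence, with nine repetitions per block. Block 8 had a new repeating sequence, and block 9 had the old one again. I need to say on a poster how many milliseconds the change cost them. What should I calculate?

Using each pianist's median correct times, subtract block 7's last 24 trials from block 8's trials 3 to 26. Headline that initial cost.

Whole-block contrasts probably come out too small, because players start adapting within two or three repetitions, and readjustment similarly slows early block 9.

Report adaptation separately, as block 8's early-to-late drop minus block 7's, using equal windows. Show recovery by graphing all three blocks repetition by repetition. That graph also checks these unvalidated windows: if block 8 stays level, choose the less noisy whole-block figure.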